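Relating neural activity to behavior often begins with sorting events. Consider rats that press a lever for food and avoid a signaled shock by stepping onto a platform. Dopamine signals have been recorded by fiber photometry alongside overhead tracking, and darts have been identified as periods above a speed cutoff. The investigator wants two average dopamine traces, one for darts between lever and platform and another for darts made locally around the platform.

The averages depend on sorting the darts correctly. A speed cutoff may capture only the fastest part of a crossing, omitting the departure from the lever. That crossing then contaminates the local average. Before averaging, extend each dart's track by about 1 s at both ends and relabel it as platform, lever, both or neither. Check the margin against video, and flag windows containing shocks or other darts. Build the crossing trace from "both" and the local trace from "platform," keeping the original onsets for alignment. Show the traces under the original labels too.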